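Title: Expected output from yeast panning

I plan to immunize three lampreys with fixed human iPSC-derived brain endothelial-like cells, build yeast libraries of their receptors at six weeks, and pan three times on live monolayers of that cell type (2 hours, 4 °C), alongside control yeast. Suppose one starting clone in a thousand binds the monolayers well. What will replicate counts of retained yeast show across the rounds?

I picture myself as an induced yeast cell carrying tens of thousands of copies of one receptor. Over two hours I settle onto the monolayer, with ample time to make contact. At 4 °C I barely divide, my receptors stay anchored to my wall, and the cells beneath me largely stop internalising their surface proteins. If my receptor fits, many simultaneous bonds give me a good chance of surviving the washes. After recovery, regrowth and reinduction, my descendants display the same receptor.

I wonder whether my target might be peculiar to stem-cell-derived cells. That is quite possible, and it matters for later use on real brain vessels, which will need tissue staining. It cannot lower these counts, though, because I meet the same cell type every round. Fixation of the immunogen could likewise have altered some epitopes, but the one-in-a-thousand figure already describes binding to the live monolayers.

Could background hide me? Suppose, roughly, that washing retains 10 to 20% of good binders and 0.1% of other yeast. In round one, binders add only 0.01 to 0.02% of the input to that background, which is hard to distinguish from the control. Yet they now make up about 10 to 17% of the recovered pool. Round two should then retain around 1 to 3% of the input, with binders forming most of the output. Modest growth disadvantages would not cancel a hundredfold enrichment per round.

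I therefore expect counts near the negative control in round one, a clear rise in round two, and a further rise towards a plateau in round three, perhaps at 10 to 20% of the input if space allows. For equal inputs, replicates should show the same trend while non-binding controls stay low and flat. That rise would reflect real enrichment of receptors that bind these monolayers.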